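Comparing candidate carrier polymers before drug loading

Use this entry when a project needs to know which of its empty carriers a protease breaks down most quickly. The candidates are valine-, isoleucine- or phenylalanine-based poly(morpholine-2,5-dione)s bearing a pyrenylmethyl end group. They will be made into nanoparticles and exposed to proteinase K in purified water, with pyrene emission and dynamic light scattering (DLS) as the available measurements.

1. Precipitate each polymer from acetonitrile into 0.3% (w/v) aqueous poly(vinyl alcohol), then purify the particles. Check that repeat baseline ratios agree to about 0.01, because the signal you are looking for is small.

2. Dilute to about 6.5 µg/mL in purified water. Excite at 339 nm and calculate I_III/I_I as the intensity at 387 nm over that at 376 nm. A value around 0.6 is normal for intact particles, although it resembles pyrene in water.

3. Establish which way hydrolysis moves the signal. Measure triplicates with and without 2 mM NaOH by fluorescence and DLS, before and after 24 hours at 37 °C. Only treated samples should shift and lose count rate. Expect a gain of about 0.06 to 0.08, so anyone waiting for the fall seen when free pyrene leaves a micelle will misread the assay. The base response is established for the phenylalanine polymer alone, so include it where possible.

4. Give fresh particles about 167 µg/mL proteinase K and record continuously at 37 °C, with closely spaced early readings. The ratio climbs, peaks after roughly one to ten hours, and loses part of its gain. Keep going until the turn is clear. Do not use the NaOH value as a target, since the enzyme run may end elsewhere.

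5. Note each time to peak. Shorter times mean faster degradation, and the order agrees with DLS. Do not convert the result into a percentage degraded or a completion time. About a third of the initial count rate is still present at the peak, and DLS sizes are unreliable from that point onward.

6. Decide from the control. If it rose and lost count rate against steady blanks, report the peak-time order, stating that it applies to unloaded particles in water. If nothing moved, or the blanks moved just as much, rank the candidates by DLS.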